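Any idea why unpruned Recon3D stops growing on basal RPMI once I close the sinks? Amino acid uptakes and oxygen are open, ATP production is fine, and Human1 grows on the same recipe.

My best bet is a gap in lipid synthesis. Recon3D 3.01 builds biomass phospholipids from generic acyl groups (Rtotal, Rtotal2 and Rtotal3) that it can't make from real fatty acyl-CoAs. A default triglyceride sink quietly supplies them, so closing it gives zero growth even with healthy ATP production. Human1 has different biomass and lipid definitions, so its growth doesn't rule this out, though check that it has no extra uptakes left open.

Next likeliest is a gap in translating the recipe to Recon3D identifiers. Check choline, inositol, phosphate and the vitamins, and try opening cysteine, since RPMI supplies cystine. The third possibility is that you closed a necessary outlet or carrier supply. If you zeroed both sink bounds, reset only the upper bounds to 1000. If growth returns, a by-product needed somewhere to go, and you can keep that drain open.

To separate these in your version, add a temporary demand for each biomass substrate and maximise them one at a time. Blocked phosphatidylcholine, phosphatidylethanolamine and phosphatidylserine, rescued by the triglyceride sink, point to Rtotal. Failure confined to phosphatidylinositol or the choline lipids points to a missing headgroup, while a blocked amino acid suggests mapping or transport.

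For the Rtotal gap, add a reversible cytosolic reaction converting one each of stearoyl-, palmitoyl-, oleoyl- and octadecadienoyl-CoA into 4 Rtotal-CoA, and make that interconvertible with Rtotal2-CoA and Rtotal3-CoA. Equal shares are an assumption, so use measured composition if available. Test each donor, since one blocked donor disables the pool. Human cells can't make linoleate, so omit that isomer unless supplied, keeping CoA balanced. Confirm growth with sinks closed, and no ATP or carbon production with all uptake closed.

If lipids still fail, try linoleate and alpha-linolenate uptake at about 0.01 mmol/gDW/h, then supply any remaining blocked lipid directly. Look at phosphatidylglycerol (pglyc_hs) early, because cardiolipin depends on it.

If that is inconclusive, reopen the sinks, then close their supply direction one by one, reopening any whose closure stops growth. This leaves a minimal set to trace, although it may not be unique. An acyl-CoA sink can supply either the chain or CoA, so test those separately.

If your cultures contain serum, add its lipids as small, documented uptakes. As a stopgap, keep the essential sink at the smallest flux that supports your measured growth rate, so it can't become a significant food source.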